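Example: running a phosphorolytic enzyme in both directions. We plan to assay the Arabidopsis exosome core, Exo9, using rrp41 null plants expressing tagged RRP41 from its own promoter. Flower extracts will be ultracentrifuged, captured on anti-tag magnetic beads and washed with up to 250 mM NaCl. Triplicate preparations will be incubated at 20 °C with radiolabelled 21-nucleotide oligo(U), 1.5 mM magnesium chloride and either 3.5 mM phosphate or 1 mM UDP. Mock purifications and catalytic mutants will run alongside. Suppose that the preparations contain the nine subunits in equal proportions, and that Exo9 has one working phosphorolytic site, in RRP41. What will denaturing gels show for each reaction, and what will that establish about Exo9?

By the time Exo9 meets your RNA, it has been spun, captured and washed free of cellular phosphate, nucleotides and loosely bound partners. It could have lost activity along the way, but these conditions are mild, all nine subunits remain, and you supply the magnesium it needs. One working site is enough for either direction.

Once an RNA end reaches that site, the available small molecules determine what happens. Each cleavage releases UDP and each addition releases phosphate, so products could eventually oppose the reaction. With tracer RNA, however, they should remain far below the millimolar reagent supplied. Phosphate contaminating the UDP might allow some trimming, but is unlikely to prevent extension with a fresh stock.

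The RNA could also meet co-purifying polynucleotide phosphorylase, which performs both reactions. That enzyme would be indifferent to RRP41 mutations, so your mutants and mock would expose it.

With phosphate, expect the 21-mer to give way to shorter products, probably a ladder of trimmed RNAs, since very short molecules become poor substrates. With UDP, expect a ladder or smear above the 21-mer as uridines are added. Mock and catalytic mutant lanes should retain largely unchanged substrate. Together, these results would establish that Exo9 has a reversible phosphorolytic activity dependent on RRP41. They would not by themselves establish processivity, which needs a time course with an unlabelled RNA chase, or show that Exo9 adds tails in plants, where abundant phosphate should favour degradation.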